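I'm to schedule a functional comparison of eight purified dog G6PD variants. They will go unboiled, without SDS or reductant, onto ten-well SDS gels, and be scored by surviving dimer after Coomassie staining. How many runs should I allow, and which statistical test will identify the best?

My score is only a prerequisite for function. Anything that fails further along still earns it, however often I replicate. Pancreatic organoids similarly lose their duct markers under a drug schedule that blunts the digestive enzyme genes actually wanted. With dimer as my marker, I could confidently crown an inactive variant.

Human wild type runs about 70% monomer this way, while severe variants with poor structural NADP+ binding can persist as slow, probably distorted dimers. Laboratories disagree, and dog enzyme may differ, so I need activity assays to check.

I'll book at least three independent runs with wild type, divide each dimer-region band by the lane's monomer-plus-dimer total, and use ANOVA with Dunnett's test on each fraction. Excess top dimer will count against a variant, provided the activities bear that out.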